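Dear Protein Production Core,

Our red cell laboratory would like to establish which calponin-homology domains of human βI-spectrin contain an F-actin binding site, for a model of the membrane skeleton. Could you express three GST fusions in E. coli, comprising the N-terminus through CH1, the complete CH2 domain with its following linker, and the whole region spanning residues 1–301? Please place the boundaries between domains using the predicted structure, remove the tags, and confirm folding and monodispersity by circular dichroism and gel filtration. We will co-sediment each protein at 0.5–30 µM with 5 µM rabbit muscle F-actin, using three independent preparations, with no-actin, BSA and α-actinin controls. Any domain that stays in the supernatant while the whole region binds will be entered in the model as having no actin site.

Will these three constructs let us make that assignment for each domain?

A domain that pellets with actin would be easy to interpret, since your no-actin and BSA controls cover precipitation and trapping. My concern is the domain that stays in the supernatant, because you intend to enter that as the absence of a site.

I am not worried about inactive actin, given α-actinin and the whole region as positive controls. Removing GST eliminates artificial dimerisation, and circular dichroism and gel filtration should catch gross misfolding. The CH1 construct also keeps its N-terminal extension, so any contribution from that segment is preserved.

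However, CH2 in residues 1–301 has a neighbour that can hold it against the filament at a very high local concentration. On its own it has no such help. A site with a dissociation constant of a few hundred micromolar could matter in the tandem, yet only one or two percent of the free domain would pellet with 5 µM actin.

That neighbour may also affect its shape. Tandem CH domains can rearrange on binding, and in the red cell they sit beside protein 4.1R and membrane lipids. Cut out at its predicted boundaries, CH2 could remain in a closed state, with a binding surface covered by one of its own helices. I would suspect the first helix, because it connects directly to the linker from CH1 and is best placed to move when that domain engages. Such a protein would pass both folding checks and still fail to bind. I cannot say that this happens, but a negative for CH2 is a likely outcome, and these three constructs could not distinguish a covered site from a missing one.

So I am confident that they can establish a site, but cannot exclude one. I would make all three and add a fourth, CH2 with its following linker but without its first helix, roughly twenty residues as judged from the predicted structure. It should go through the same quality checks and no-actin spins, since trimming could make it sticky. Saturable binding by that protein would point to a masked site in CH2. If both versions stay in the supernatant, please enter CH2 as having no detectable binding in isolation, and treat a negative for CH1 the same way.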